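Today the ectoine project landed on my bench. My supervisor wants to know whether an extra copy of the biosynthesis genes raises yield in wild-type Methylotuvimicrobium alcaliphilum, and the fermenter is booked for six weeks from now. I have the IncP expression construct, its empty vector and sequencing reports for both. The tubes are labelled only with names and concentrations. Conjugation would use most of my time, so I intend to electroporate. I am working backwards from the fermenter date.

There will be no yield comparison without both strains, and the biggest unknown is which E. coli made this DNA. It is tempting to trust the sequencing and start pulsing, but those reports say nothing about methylation. In this recipient, plasmid from a host lacking Dcm, or both Dam and Dcm, can give no colonies. The marks may shield sites that the cell would otherwise cut, although that is unproven.

First, I will look up the host in the cloning records. TOP10 or DH10B would be fine. JM110 and INV110 lack both marks, and BL21 naturally lacks Dcm. If I find one of those three, or no record, I will remake both plasmids in DH10B before touching a pulse setting. That costs a few days and could save weeks.

Second, I will pulse the construct beside a vector known to replicate, prepared from the same host, and cells without DNA. If only the known vector works, I will examine the construct and its preparation.

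Third, with the DNA source fixed, I will compare wash buffers, voltages and recovery times. Overnight recovery without antibiotic is my starting guess, with a shorter and a longer period alongside it.

Fourth, I will run the comparison about three times, score it as colonies / (micrograms of DNA × fraction plated) and confirm transformants by PCR. I need my own figures because wild-type cells may behave differently from laboratory-evolved ones.

Fifth, if the IncP plasmids still establish poorly, I will seek a recipient cured of its native plasmid, which may compete with them. Falling back on conjugation would leave that obstacle in place. Curing can improve conjugation by roughly two orders of magnitude, though a gain for electroporation is only inferred. If I switch, both construct and empty vector must go into the cured background so that the ectoine comparison stays fair.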